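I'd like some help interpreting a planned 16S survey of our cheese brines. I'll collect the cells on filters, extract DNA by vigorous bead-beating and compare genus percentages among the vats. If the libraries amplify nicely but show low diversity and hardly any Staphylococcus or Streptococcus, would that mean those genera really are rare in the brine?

Compare extractions with and without enzymes before deciding. In defatted raw cow's milk without casein or host DNA, beads alone lower both genera's shares and Shannon diversity relative to enzymes, heat and shorter beating, despite comparable PowerFood amplification. Labs disagree, and in brine it's a possibility to test.

Use lysozyme with mutanolysin, then proteinase K, for 30 minutes each, followed by heat, beads and column. Stronger beating may not help, so try weak and strong settings on a defined whole-cell community including both genera, Corynebacterium and Gram-negatives. Survey your vats with whichever version recovers its composition best.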